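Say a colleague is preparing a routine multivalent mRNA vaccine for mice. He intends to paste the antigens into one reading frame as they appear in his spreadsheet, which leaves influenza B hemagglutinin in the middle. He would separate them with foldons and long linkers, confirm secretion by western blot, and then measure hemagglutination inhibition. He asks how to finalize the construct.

The draft treats the antigens as freely movable, which is unsafe even with those spacers. Behind another antigen, B hemagglutinin can elicit lower inhibition titers in mice, and its neighbor sometimes suffers too. A strong western band would not exclude this. The penalty is documented for one Victoria strain, so his may differ, but editing the file is nearly free.

He should move B directly behind the signal peptide, place the remaining antigens after it or on another mRNA, and test the mouse response to every one.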